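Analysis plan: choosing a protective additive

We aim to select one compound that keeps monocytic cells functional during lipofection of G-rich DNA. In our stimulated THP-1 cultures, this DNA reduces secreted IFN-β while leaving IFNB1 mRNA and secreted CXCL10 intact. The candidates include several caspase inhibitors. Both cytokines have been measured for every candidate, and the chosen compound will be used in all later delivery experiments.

Rank the candidates by restored translation and viability. CXCL10 cannot certify function, because it can escape the global shutdown that silences interferon. Recovered IFN-β can also mislead, since caspase inhibition can raise its mRNA enough to restore secretion while translation stays impaired.

Each candidate and vehicle will be tested with the G-rich DNA and an equal mass of control with thymines replacing the terminal guanines, alongside untreated cells. Every condition will have IFNB1 mRNA and viability measured. At about six hours, cells will receive 1 µg/ml puromycin for ten minutes. We will divide the puromycin immunoblot signal by total protein staining and rank recovery toward the vehicle-treated control.

Because this reports only global synthesis, finalists will undergo polysome profiling at about eight hours, using 100 µg/ml cycloheximide and 10–50% sucrose gradients. Four fractions will be spiked equally with foreign RNA before extraction. For IFNB1 and CXCL10, we will normalize 2^(Ct_spike − Ct_target) to its sum across fractions.

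Selection requires recovered polysomes, IFNB1 loading and viability. Increased secretion alone will not qualify.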